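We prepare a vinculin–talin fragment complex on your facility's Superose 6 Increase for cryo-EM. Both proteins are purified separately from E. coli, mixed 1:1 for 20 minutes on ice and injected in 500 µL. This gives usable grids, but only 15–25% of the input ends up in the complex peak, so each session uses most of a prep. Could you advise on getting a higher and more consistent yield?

The likeliest limit is autoinhibition. Full-length vinculin's tail clamps its head, and most talin binding sites are buried in helical bundles, so little complex forms in 20 minutes on ice. I'd try these in order:

1. Warm the mixture. Compare 30 to 60 minutes at 25 and 37 °C with your usual condition, since warmth helps talin bundles open. Spin before injecting.
2. Mix at higher concentration, ideally 30 to 50 µM vinculin with a two- to threefold excess of talin, provided free talin resolves from the complex. Injecting 100 to 250 µL also improves separation.
3. Change constructs if yield stays low. The vinculin T12 mutant weakens autoinhibition while keeping the whole protein. The D1 domain (residues 1 to 258) binds exposed sites tightly, but may be too small for your imaging. A talin fragment with an exposed site also helps.
4. If material trails between the complex and free peaks, it is dissociating during the run. Try mild BS3 crosslinking or GraFix, accepting some risk of conformational bias.

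Screen with 25 to 50 µL injections on a 3.2/300 column, if available, and check fractions by SDS-PAGE. That format may also supply enough for grids. For consistency, freeze single-use aliquots of each protein and keep the concentration, time and temperature fixed.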